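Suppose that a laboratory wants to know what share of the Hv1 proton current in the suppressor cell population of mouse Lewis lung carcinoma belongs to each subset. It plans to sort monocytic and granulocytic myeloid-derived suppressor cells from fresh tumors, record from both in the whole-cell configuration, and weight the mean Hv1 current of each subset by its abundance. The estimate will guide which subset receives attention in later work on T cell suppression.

A hasty estimate could credit all the current to the granulocytic subset, because monocytic cells without a measurable tail reversal would be scored as negative. Monocytic cells do carry Hv1, at about a third of the granulocytic current density, but their tails appear too small to measure reliably.

First examine a few with short and 500 ms prepulses, with and without the inhibitor ClGBI. Keep reversal as a test if clear, blocker-sensitive tails follow external pH.

Otherwise, with pH 6.2 inside and 7.4 outside, ramp from −60 to +150 mV over two seconds. Subtract from each sweep its own line fitted between −60 and −30 mV, and average two or three readings near +145 mV. Identify Hv1 by reversible shrinkage in acidic baths, a step threshold rising roughly 40 mV per unit of acidification, and loss of about three quarters of the current in 200 µM ClGBI, applied last. Report selectivity as unmeasured in these cells.

Measure granulocytic amplitudes identically, retaining their tail tests, and include both subsets in the weighted estimate.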